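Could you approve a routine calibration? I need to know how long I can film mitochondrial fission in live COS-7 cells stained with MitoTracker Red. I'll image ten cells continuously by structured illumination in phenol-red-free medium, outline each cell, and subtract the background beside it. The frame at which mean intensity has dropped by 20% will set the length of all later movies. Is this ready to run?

Your cutoff assumes that signal found anywhere in a shared space still belongs to its original owner. When molecules can pass between neighbours and remain detectable, that assumption fails. Immunologists meet this when they catch single cells' antibodies in tiny open vials: antibody drifts through the common liquid and sticks to other vials, making silent cells look productive.

In your cells, the donors are light-damaged mitochondria and the recipient is the endoplasmic reticulum (ER), where released MitoTracker Red keeps fluorescing. Subtracting background from outside the cell won't remove it. The cell average may even climb early on, and it will reach your cutoff too late. You would end up scoring fission in dim, injured mitochondria.

Change the analysis before you run it. Threshold a lightly smoothed copy of every frame afresh to make a mitochondrial mask, and inspect early, middle and late masks for stray ER. Measure the unfiltered images, subtract background, and find the 20% loss within the mask, keeping the whole-cell curve alongside. Track leakage as the ratio of signal outside a slightly enlarged mask to signal within mitochondria. Also note when mitochondrial width reaches 125% of its initial value, and end your movies before either that swelling or the 20% mitochondrial loss arrives.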